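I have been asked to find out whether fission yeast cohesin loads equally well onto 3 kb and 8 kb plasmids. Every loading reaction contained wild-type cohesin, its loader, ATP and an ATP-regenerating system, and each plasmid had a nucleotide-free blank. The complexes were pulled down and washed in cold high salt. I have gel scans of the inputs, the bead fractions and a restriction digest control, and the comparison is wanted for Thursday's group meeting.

Most people would start by dividing bead-bound DNA by input and subtracting the blank. Is there any reason for me to do more?

That calculation misleads when hydrolysis is blocked, for instance by ADP·BeF₃ or a Walker B mutation. Cohesin and its loader then stall with DNA enclosed between them, in a state that passes both the cold wash and the linearization test without being loaded. Clearing it takes a long incubation in warm salt.

My loading reactions, though, all use wild-type protein with replenished ATP. Nothing arrests the cycle at that intermediate, and I am making no claim about whether hydrolysis is required. The ordinary readout suits this comparison, so I will use the existing scans.

I will normalize each bead fraction to its own plasmid's input, since the longer molecule binds more stain, and subtract the matching blank. I will check that no band is saturated and that cutting moved the DNA into the supernatant. Then I will plot percent loaded for the two sizes and take that to the meeting.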